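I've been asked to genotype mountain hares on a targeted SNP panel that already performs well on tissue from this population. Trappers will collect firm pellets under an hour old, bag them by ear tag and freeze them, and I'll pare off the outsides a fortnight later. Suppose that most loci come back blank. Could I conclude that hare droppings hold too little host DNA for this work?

People would first suspect that the panel doesn't suit these hares, but its success on their tissue answers that.

What bothers me is that I'd be judging a whole object by what a scalpel takes off it. When the target is only a film on the outside, paring probably misses some and dilutes the rest with the interior. A poor result then reflects the recovery as much as the supply.

My film is shed gut cells, over a core of chewed heather. Koala pellets handled this way lose most loci, although washing them gives nearly tissue-quality call rates. For hares that is only a suspicion, but it means I could write off perfectly usable droppings.

So I couldn't draw that conclusion without trying a wash made before freezing. I'll request paired pellets from a few hares. One gets frozen and pared. The other gets shaken intact, at the trap, in the kit's starting volume of lysis buffer, and then taken out. I'll freeze that liquid at −20°C and extract it alone within a month. If recovery is the trouble, the washes should have far fewer uncalled loci and agree with tissue genotypes, and we'll collect everything that way.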